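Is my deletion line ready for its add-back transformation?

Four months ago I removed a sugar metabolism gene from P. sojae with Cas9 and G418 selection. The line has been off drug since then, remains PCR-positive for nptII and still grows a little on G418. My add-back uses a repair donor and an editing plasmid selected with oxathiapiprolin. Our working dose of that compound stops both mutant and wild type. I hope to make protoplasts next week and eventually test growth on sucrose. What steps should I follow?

Best answer: The line is ready, and the standard procedure applies.

Weak growth on G418 would matter if you were selecting with G418 again. It suggests that the old nptII is still partly expressed, which lets many untransformed cells form colonies. You would then need a recipient with neither resistance nor detectable transcript. Your second selection is oxathiapiprolin, however, and nptII gives no protection against it. There is no reason to passage the line further or assay nptII expression.

1. Check that the donor cannot be cut by either the old or the new guide. Use synonymous changes at the original guide sites, because the first Cas9 and guide may still be present.
2. Make protoplasts from young mycelium and introduce the donor with the editing plasmid. Set aside a portion that receives no DNA, as in any transformation.
3. Regenerate the protoplasts and select at your working dose of oxathiapiprolin, leaving G418 out. Plate the no-DNA portion with and without the compound. It should grow only without it.
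4. Transfer resistant colonies to fresh selective plates, then purify them through single zoospores.
5. Genotype both junctions, test for a remaining deletion allele and sequence the restored region. Only some resistant colonies will have the intended replacement.
6. Compare the restored gene's transcript with wild type under conditions in which it is normally expressed. Even a correctly inserted gene can be silent.
7. Use the first batch to decide how many more colonies to screen. Divide the number of lines wanted by the product of the fraction correctly edited and the fraction of those that express the gene.
8. Test several independent expressing lines on sucrose, alongside wild type and the deletion line.

If the finished lines still grow slightly on G418, that is a leftover from the first round and says nothing about whether the add-back worked.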